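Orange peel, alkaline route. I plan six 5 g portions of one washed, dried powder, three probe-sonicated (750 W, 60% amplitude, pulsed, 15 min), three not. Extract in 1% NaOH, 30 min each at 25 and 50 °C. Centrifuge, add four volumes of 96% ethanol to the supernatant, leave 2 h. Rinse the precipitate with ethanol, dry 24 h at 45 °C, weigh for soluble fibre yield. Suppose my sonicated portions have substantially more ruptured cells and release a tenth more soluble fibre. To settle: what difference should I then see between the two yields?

I start with the fibre in the cell wall, where much of the extractable material is pectin. Alkali removes its methyl esters and dissolves it along with some hemicellulose. Some stays behind as calcium pectate or in liquid trapped in the pellet, but with similar supernatant recovery I should lose similar fractions from both sets.

Could the extra fibre become too short to precipitate? Alkali cleaves esterified pectin, and sonication shortens chains too. However, de-esterification quickly suppresses that cleavage at these mild temperatures, and ultrasound mainly breaks long chains. Escaping roughly 77% ethanol requires quite small oligomers, and erasing the gain would take an additional loss of about 9% of the sonicated fibre. That seems unlikely.

Next I wonder what else lands in the precipitate. Ruptured cells could release protein and minerals, but each makes up only several percent of peel, washing removes soluble salts, and alkali extracts protein from both sets. If I recover roughly 1 g of fibre, the real gain is 100 mg. Matching that would require an extra third or so of all the peel's protein to dissolve and precipitate, whereas I would expect a much smaller increment. Finally, sodium counterions and moisture retained at 45 °C add weight, but mostly in proportion to the fibre, provided both sets reach constant mass.

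I would therefore expect the sonicated yield to be about a tenth higher in relative terms. For illustration, a crude yield of 20% would become about 22%, or 1.0 g versus 1.1 g per portion.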